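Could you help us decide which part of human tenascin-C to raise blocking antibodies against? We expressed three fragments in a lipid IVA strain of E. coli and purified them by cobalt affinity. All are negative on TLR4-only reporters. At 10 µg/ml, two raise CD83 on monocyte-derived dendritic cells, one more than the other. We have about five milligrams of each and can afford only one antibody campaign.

The usual choice would be the strongest fragment, but it may simply carry the most bacterial material. TLR4-only cells overlook other stimulants, probably lipoproteins, which polymyxin B resin can strongly reduce.

Dialyze each fragment into phosphate buffer containing 150 mM NaCl at pH 7.4. Set it to 1 mg/ml and hold some back. Rotate it for 8 hours at room temperature with 200 µl of resin per milligram, prewashed twice in endotoxin-free PBS. These conditions are provisional, so check stability and recovery on a little first. Discard the beads, sterile-filter, remeasure and freeze aliquots.

Next, run concentration-matched titrations of treated and untreated fragments around 10 µg/ml on THP-1 NF-κB reporters carrying extra TLR4, MD2 and CD14. Sensitivity to synthetic lipopeptide alone does not make another line adequate. Plate 50,000 cells in 100 µl with buffer, ultrapure LPS and lipopeptide controls, and read live-cell fluorescence after 24 hours. Repeat with fresh resin if activity exceeds buffer.

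Commission antibodies only against a fragment that also matures dendritic cells when made in mammalian cells.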